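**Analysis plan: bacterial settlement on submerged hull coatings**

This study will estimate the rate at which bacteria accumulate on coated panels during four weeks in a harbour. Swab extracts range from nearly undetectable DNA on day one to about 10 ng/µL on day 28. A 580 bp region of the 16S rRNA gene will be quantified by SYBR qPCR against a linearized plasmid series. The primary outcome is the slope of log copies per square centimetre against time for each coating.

Accumulation rates require early and late samples to amplify equally well. At this amplicon length, DNA-poor wells, including standards and early swabs, may be less efficient than DNA-rich ones. Ordinary calibration could therefore inflate late counts and steepen the slopes while passing standard-curve checks.

All wells will receive one master mix supplying 0.05 ng/µL of carrier DNA without primer sites. Salmon sperm DNA will be screened for bacterial signal before use. Because supporting evidence is limited and mix-dependent, a pilot will compare 0, 0.025, 0.05 and 0.1 ng/µL, and the lowest dose that aligns efficiencies will be adopted.

Unsubtracted fluorescence will be baseline-corrected in LinRegPCR. For each well, log10 fluorescence will be regressed on cycle over four to six exponential cycles, giving percent efficiency as 100 × (10^slope − 1). Standards, early swabs and late swabs must agree and fall within 70–110%. Blanks and melt peaks must be unaffected by the carrier, and inhibition will be assessed separately.

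Only counts meeting these criteria will enter the regression against time.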